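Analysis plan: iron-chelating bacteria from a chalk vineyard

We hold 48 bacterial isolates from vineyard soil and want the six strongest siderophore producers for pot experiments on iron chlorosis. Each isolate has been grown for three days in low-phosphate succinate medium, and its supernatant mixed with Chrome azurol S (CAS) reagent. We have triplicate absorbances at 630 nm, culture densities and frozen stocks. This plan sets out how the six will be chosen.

These readings arise when cells secrete chelators in response to a particular medium, so each reflects the recipe as well as the isolate. A strong producer on glucose can make almost nothing on succinate, and the reverse also occurs. Low phosphate reduces assay interference but can cost up to about two-thirds of the yield. No recalculation can recover that missing production, so selection will require new cultures.

1. We will wash rich-medium precultures three times in saline and transfer them to M9-type medium without added iron.
2. Every isolate, including current negatives, will grow in separate, parallel cultures on 20 mM glucose and on succinate. This step matters most. Capacity permitting, we will add a 5 mM benzoate series.
3. Several isolates will be compared at full phosphate, about 70 mM, and one-tenth strength. We will record biomass and final pH, since phosphate also buffers, and retain full strength if it yields more.
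4. We will sample on days 3, 5 and 9 to catch both late production and early peaks.
5. Full-phosphate supernatants and medium blanks will be diluted fivefold in water, or further to reach the linear range. Desferrioxamine B standards will be prepared in equally diluted medium, which must read like water with the reagent. If dilution hides weak producers, we will use low phosphate for them.
6. We will add CAS reagent, read at 630 nm once stable, calculate (blank − sample)/blank, convert with the standard curve and multiply by the dilution factor.
7. All isolates will also be plated on CAS agar. A halo with a negative liquid result, or poor liquid growth, will prompt another medium before exclusion.

Isolates will be ranked by their highest titer across conditions. Desferrioxamine equivalents are semiquantitative, so close values will count as ties. No universally best recipe is established, and each finalist will be reported with the conditions that suited it.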